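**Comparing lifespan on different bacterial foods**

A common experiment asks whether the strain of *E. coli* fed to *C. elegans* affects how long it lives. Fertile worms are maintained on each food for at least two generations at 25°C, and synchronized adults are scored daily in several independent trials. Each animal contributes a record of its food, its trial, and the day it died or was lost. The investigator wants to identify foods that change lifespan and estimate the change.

Under these conditions, diet mostly affects mortality before about day 10 of adulthood. Survival curves later converge or cross, so the logrank test, which works best with a constant ratio of mortality rates, can miss a difference of around 15% in mean lifespan.

Choose the generalized Wilcoxon test before collecting data. At each death time, find one group's observed minus expected deaths, O−E, and the variance, V. Then calculate Z = Σw(O−E)/√(Σw²V), setting w to the pooled survival estimate so that early deaths count most. Stratify by trial, compare each food with the control, and correct for multiple comparisons. Always present logrank, for which w = 1, alongside it.

Express effect size as the difference in Kaplan-Meier means with a confidence interval, and add the age at 75% mortality. Neither a logrank p-value nor a single hazard ratio bounds the lifespan difference.

The evidence for this timing comes from one laboratory. Other temperatures, sterile worms and adult-onset diets call for a pilot, since logrank remains preferable for proportional or late effects.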